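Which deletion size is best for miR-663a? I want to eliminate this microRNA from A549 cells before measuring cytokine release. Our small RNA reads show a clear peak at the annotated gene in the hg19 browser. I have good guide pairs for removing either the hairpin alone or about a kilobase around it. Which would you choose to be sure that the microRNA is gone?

Search a complete human assembly with the mature sequence before choosing either pair. You will find that miR-663a also matches the transcribed spacer of ribosomal DNA, which hg19 mostly leaves out, and neither deletion touches those repeats. They are only candidate sources, because being transcribed doesn't mean they yield mature microRNA, and results differ between labs. Test it yourself: make the smaller deletion, confirm it by sequencing, and assay mature miR-663a against parental cells and a target-free synthetic RNA blank. Call it gone only when it reaches background.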